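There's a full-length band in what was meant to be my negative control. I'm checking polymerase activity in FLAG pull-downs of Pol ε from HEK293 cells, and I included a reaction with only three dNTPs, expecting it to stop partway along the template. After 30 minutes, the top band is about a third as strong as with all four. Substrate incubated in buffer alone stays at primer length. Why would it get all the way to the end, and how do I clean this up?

Most likely the polymerase is misincorporating at the positions that need the missing nucleotide, then carrying on. Leaving out a dNTP slows synthesis without blocking it completely, and 30 minutes allows many attempts. Your four-dNTP reaction probably finished much earlier, so one third overstates the relative rate.

I'd consider these causes, in order:

1. The reaction is running too hard. Try 1, 2, 5, 10 and 30 minutes with fivefold less pull-down and 10 to 25 µM of each dNTP. Omit a nucleotide that the template calls for several times, ideally consecutively. If you left out dGTP, try omitting another instead, since even wild-type human Pol ε can read through a template C readily by inserting A. That may not hold in every setup, so compare the two side by side.

2. A trace of the missing nucleotide is present. With nanomolar substrate, very little is needed. Use fresh, high-purity individual stocks, and wash the beads more thoroughly. If you omitted dTTP, remember that dCTP can deaminate to dUTP, which substitutes well.

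3. Another polymerase is coming down on the beads. One without proofreading could read through easily. Add two washes with 300 to 500 mM NaCl, then return to reaction buffer. Your buffer-only control doesn't test for this, so include a FLAG pull-down from untransfected cells.

You can check these on one gel by running the time course with three and four dNTPs, alongside 30-minute reactions with the mock pull-down, no added dNTPs, and old versus fresh stocks. Extension without added dNTPs indicates carryover, improvement with fresh stocks implicates the old ones, and activity in the mock means a contaminating polymerase. If those are clean and a stall band slowly chases to full length, misincorporation is the likely explanation, especially if your construct is proofreading-deficient.

For routine use, take the earliest time that gives clear full-length product with four dNTPs and a clean stall with three. If read-through persists, use no dNTPs and the mock as your negatives. A polymerase-dead Pol ε pull-down is the best test that the activity belongs to your enzyme.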